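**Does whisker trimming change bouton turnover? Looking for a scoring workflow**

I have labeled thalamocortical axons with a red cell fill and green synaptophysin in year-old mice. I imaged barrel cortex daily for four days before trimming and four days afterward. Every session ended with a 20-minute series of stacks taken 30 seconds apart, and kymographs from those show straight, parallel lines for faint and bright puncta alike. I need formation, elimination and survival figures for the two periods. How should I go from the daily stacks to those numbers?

Those straight, parallel kymograph lines are the useful detail, because they show your puncta keeping their places along the axon, both before and after trimming. In pups, synaptophysin puncta can travel, split and merge within minutes. A displaced punctum then counts as an elimination plus a formation, and daily stacks are only good for net density. Your mature boutons show no such behavior, so go ahead with conventional matching between sessions.

1. Find the same volume from the vessel pattern, then refine the alignment using bends and branches in the red channel. Analyze only axon segments that you can trace in every session.
2. Check image quality. Exclude sessions in which bone has grown over the field or mean punctum intensity has shifted, since a bouton that becomes hard to detect looks like a loss.
3. Identify boutons in 3D with one set of detection criteria, ideally while blind to the period.
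4. Set a matching radius larger than your registration error and well below the usual gap between boutons. Keep it fixed for the entire experiment.
5. Call a bouton persistent if it lies within that radius on the same axon the next day. Otherwise, call it eliminated. A bouton with no earlier partner is newly formed. Inspect borderline calls by eye.
6. For each one-day interval, calculate formation as 100 × formed/N and elimination as 100 × eliminated/N, where N is the earlier day's count.
7. Calculate survival as the percentage of boutons from the first day of each period that remain continuously present on each later day. Use equal follow-up lengths for the two periods.
8. Compare the periods within each mouse, since axons from one animal are not independent replicates.

Give boutons per unit axon length alongside the rates, so readers can see whether any change in turnover also altered the total.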